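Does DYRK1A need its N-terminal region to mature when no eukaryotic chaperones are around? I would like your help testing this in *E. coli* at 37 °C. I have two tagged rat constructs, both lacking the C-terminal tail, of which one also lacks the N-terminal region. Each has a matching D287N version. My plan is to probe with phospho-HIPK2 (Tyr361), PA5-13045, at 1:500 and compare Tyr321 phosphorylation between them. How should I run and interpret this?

Your reagents suit the question, but change the name of the readout to "tyrosine autophosphorylation". With truncated rat DYRK1A under these conditions, the antibody still gives a band on Y321F, whose phenylalanine cannot accept phosphate. It probably binds other autophosphorylated tyrosines. Your D287N controls will not expose this, because they lose every such site along with Tyr321. Fortunately, evidence of maturation does not depend on which tyrosine you detect.

1. Express both constructs and their D287N partners in parallel, with the same strain and induction conditions.
2. Load equal amounts of recombinant protein on one gel. Probe with the phospho-antibody as planned, and with an antibody to the tag, so that poor expression is not mistaken for poor maturation.
3. Compare each construct with its own kinase-dead partner. A band that is absent from the partner shows that the construct folded into an active form in bacteria.
4. Compare the two constructs by phospho-signal relative to tag signal. If the deletion retains an activity-dependent band, it can mature without that region. If it loses the band while the longer protein keeps it, report that the region is needed for detectable tyrosine autophosphorylation in this system.
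5. Before making any statement about Tyr321 itself, prepare Y321F in each construct and blot it at equal loading beside the wild-type and D287N versions. Signal above D287N means the antibody should be treated as not site-specific. An empty lane supports specificity only if that mutant still autophosphorylates elsewhere, as altering the activation loop can weaken the enzyme.
6. Leave any Y321F signal unsubtracted. It might arise from phosphorylation redirected by the mutation, so it is no measure of off-site binding in wild type.

For the question you are asking, go ahead with the four plasmids you have and score maturation by tyrosine autophosphorylation.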